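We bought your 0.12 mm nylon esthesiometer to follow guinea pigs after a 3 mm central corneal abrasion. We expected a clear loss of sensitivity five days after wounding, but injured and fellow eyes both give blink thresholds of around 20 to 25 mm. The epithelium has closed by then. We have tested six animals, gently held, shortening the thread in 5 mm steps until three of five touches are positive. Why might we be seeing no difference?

My best bet is that a partial deficit is being hidden by coarse measurement. Guinea pigs normally need a fairly short thread, so 20 to 25 mm is plausible for healthy eyes. Pressure rises steeply at these lengths, however, and one 5 mm step can conceal a substantial change.

I would consider the causes in this order.

1. The steps are too large. Start at 35 mm, shorten by 2.5 mm, and record the proportion of blinks at each length, leaving at least 15 seconds between touches. Use a straight, dry thread at similar humidity each day, because moisture softens nylon.
2. Day five misses the largest deficit. Nerves regrow more slowly than epithelium closes, but a superficial abrasion spares stromal nerves, and sensitized or sprouting endings can sustain blinking. Test before wounding and on days 1, 3, 5 and 7, keeping analgesic timing consistent.
3. You are stimulating intact nerves. The wound edge is only 1.5 mm from its center, and a stiff thread can slide or deform nearby tissue. Photograph the original defect with fluorescein, then touch its center perpendicularly under magnification until the thread just bends.
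4. The animals are reacting to the approach or to lash contact. Mix in near misses, and have a masked observer count only immediate blinks.
5. The fellow eye has changed too, as can happen after unilateral injury. Compare it with baseline values or uninjured animals.

The quickest way to separate these is to test your next two or three animals with finer steps at baseline, 24 to 48 hours and day five. An early loss that disappears points to recovery. If there is no early loss, apply proparacaine to an uninjured eye. Continued blinking at the same length suggests a cue outside the cornea.

If the controls work and thresholds still match, stain corneal whole mounts for beta III tubulin, since normal blinking can coexist with considerable nerve loss.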